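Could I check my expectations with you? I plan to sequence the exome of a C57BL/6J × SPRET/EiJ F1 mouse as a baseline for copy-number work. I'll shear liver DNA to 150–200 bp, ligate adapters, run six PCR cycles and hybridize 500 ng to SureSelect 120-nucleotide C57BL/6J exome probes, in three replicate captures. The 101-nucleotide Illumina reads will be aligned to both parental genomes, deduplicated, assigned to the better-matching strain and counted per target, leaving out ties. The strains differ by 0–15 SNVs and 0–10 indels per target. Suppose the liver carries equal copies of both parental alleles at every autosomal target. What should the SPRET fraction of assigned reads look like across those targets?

Expect a fraction near 0.5 where the strains are nearly identical, falling as divergence rises, so the overall mean will sit below 0.5. Targets with no differences give only ties and no estimate.

Aligning to both genomes largely removes mapping bias, but I wonder about the step before that, because your probes match B6 perfectly and SPRET imperfectly. Would a 120-mer care? One or two mismatches should barely matter. Fifteen across a probe-length target, though, is about 12% divergence, which lowers the melting temperature by roughly 10 °C or more, and indels disrupt the duplex further. Fragments overlapping only part of a probe are more vulnerable still. Your range is wide enough for SPRET fragments to be lost in the washes, although I can't predict exactly how many.

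All three captures will share this bias, so averaging won't remove it, and divergent targets could resemble SPRET copy losses. I'd use this F1 to set a baseline for each target, and check the skew against some uncaptured library sequenced directly.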